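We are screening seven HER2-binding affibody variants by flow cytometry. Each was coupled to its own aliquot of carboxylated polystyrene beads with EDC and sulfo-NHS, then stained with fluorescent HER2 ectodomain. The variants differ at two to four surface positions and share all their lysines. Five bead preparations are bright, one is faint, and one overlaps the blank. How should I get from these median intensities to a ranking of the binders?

Repeat the measurement with a common anchor point before ranking. Your beads capture proteins through whichever amines react, and changes elsewhere on the surface may shift both yield and orientation. A good binder could therefore look blank.

Express all seven with one terminal Avi-tag remote from the HER2 interface. Label with BirA, desalt thoroughly, verify biotinylation, and load equal molar amounts onto a single lot of streptavidin beads. Stain again.

Support for this effect comes from liposomes and is limited, so also test the two dim variants, uncoupled, against immobilized HER2 by SPR.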